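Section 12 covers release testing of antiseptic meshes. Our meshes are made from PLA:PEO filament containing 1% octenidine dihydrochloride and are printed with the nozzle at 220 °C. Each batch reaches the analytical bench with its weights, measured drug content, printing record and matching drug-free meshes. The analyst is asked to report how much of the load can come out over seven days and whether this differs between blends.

The nozzle temperature matters most, because it can leave octenidine active but barely water-soluble.

1. Heat some powder as the mesh was heated, since fresh salt may dissolve misleadingly well.
2. Measure its solubility at 37 °C in water and 2 wt% Tween 20, because evidence for the change is limited.
3. Test release in the Tween solution, using volume ≥ 3 × drug load / heated-drug solubility, so that saturation cannot hide differences between blends.
4. Include water and simulated wound fluid, because surfactant probably overstates delivery to wounds.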